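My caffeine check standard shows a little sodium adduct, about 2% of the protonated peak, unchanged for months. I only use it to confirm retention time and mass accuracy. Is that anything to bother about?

No, that is entirely normal. Traces of sodium come from glassware, solvents and additives, and a small adduct peak is an everyday feature of positive electrospray. A level of 2% that has held for months suggests your sodium background is stable, and it has no bearing on either retention time or mass accuracy.

Carry on using the protonated ion at m/z 195.0877. The sodium adduct at m/z 217.0696 forms in the source, so it shares that retention time and sits far too distant in mass to interfere. I wouldn't make it part of your pass criteria, as a weak peak tends to give a noisier mass reading.

It would only deserve a look if it climbed severalfold and stayed there, particularly if the protonated signal fell too. In that case, make fresh mobile phase in a well-rinsed bottle that hasn't seen detergent, and try a fresh vial of standard. Until then, there is nothing to clean or change.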